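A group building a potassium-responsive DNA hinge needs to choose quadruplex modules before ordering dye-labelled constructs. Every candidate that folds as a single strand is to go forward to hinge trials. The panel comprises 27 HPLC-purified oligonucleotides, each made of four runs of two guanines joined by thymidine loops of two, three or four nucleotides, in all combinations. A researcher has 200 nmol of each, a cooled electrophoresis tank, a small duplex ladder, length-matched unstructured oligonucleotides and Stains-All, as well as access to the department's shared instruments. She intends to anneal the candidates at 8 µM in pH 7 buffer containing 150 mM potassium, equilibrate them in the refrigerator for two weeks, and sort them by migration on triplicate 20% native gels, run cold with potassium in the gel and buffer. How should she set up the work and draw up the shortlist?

Material and detection are unlikely to limit the screen. A 10 µL load at 8 µM contains 80 pmol, or about 0.4 µg, which should show a major band with Stains-All and barely touches the stock. Potassium throughout a cold gel should also help preserve these fragile two-quartet folds.

The greater risk lies in assigning the bands. The candidates are only 14 to 20 nucleotides long, so a folded monomer and a loose coil differ little in size. Folding reduces drag, but associated potassium also reduces effective charge. A compact dimer carries twice the phosphates while being only modestly larger in each dimension. These effects are comparable, so monomers, dimers and unfolded strands could run close together, and neither duplexes nor unstructured markers calibrate them reliably. How often they will overlap is uncertain, but triplicates would simply repeat any misassignment.

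Association is plausible, since two-quartet units can gain stability by stacking or sharing strands, and two cold weeks allow slow multimers to accumulate. Concentration dependence offers an independent test: a single-strand fold should melt at the same temperature after tenfold dilution, whereas a multimer should generally melt several degrees lower. Ultraviolet melting at two concentrations would consume under 20 nmol per candidate.

She should keep the gels, but base the shortlist on melting all 27 at 295 nm, using a shared temperature-controlled spectrophotometer. Samples at 4 and 40 µM can equilibrate in the same buffer alongside the gel samples, then be heated slowly from about 5 °C and cooled again. Every candidate with a reversible quadruplex transition whose midpoint agrees within about 2 °C at both concentrations should advance, even if its migration is unremarkable or the gel shows an additional slower species.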